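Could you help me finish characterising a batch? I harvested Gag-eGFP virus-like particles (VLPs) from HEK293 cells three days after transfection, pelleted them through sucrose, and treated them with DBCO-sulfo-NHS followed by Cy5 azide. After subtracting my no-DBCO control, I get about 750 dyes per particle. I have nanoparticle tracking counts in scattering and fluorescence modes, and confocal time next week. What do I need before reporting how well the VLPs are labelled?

First test whether co-purified extracellular vesicles explain your 750. Despite budding from the same cells, they can capture almost all the dye, leaving most VLPs undetectable in Cy5.

Calculate the vesicle fraction, f = 1 − fluorescent count/scattering count. Label vesicles from mock-transfected cells, matching culture history, vesicle concentration and reaction conditions, to get their dyes per particle, E. Assuming they resemble yours, each VLP averages (750 − fE)/(1 − f) dyes. If fE matches 750 within replicate error, you haven't demonstrated VLP labelling. Use your confocal session to count the fraction of eGFP spots with Cy5 within 200 nm, and report that.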